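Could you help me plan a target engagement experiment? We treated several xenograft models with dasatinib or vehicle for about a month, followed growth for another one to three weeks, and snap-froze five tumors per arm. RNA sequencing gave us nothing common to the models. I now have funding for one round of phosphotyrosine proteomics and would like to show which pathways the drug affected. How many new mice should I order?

Most people would start a new cohort and harvest hours after a dose, reasoning that such a short-lived drug leaves nothing to see later. That applies single-dose kinetics to chronically treated tissue. Following weeks of dasatinib, target phosphorylation can stay low throughout your collection window, even without a shared transcriptional response. Order no mice yet, and profile what you have, expecting suppression.

Tag the digests isobarically, then use phosphotyrosine immunoprecipitation followed by metal affinity. Normalize to the supernatant's channel medians, because normalizing to phosphopeptides could cancel a widespread fall. Express each site as log2(treated / mean vehicle) within its model, test across models with Benjamini–Hochberg adjustment, and verify the direction in each.

A convincing result is a joint decline in Src family kinases, substrates such as CDCP1 and tensin, and other targets such as DDR1 and ephrin receptors, supported by kinase enrichment. Rule out differences in tumor size, protein abundance and immune content.

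Support for this persistence is limited, so plot your ratios against days off drug to gauge its extent.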